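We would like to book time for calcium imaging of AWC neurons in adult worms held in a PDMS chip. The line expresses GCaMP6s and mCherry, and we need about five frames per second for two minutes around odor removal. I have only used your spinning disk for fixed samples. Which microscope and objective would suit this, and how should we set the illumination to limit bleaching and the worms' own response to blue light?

The spinning disk should suit this well, with a 40x objective, ideally water or silicone immersion, and a chip bonded to a #1.5 coverslip. LED widefield is better if focus drift proves troublesome.

- Start with one plane, 2x2 binning and 50 ms exposures at 488 and 561 nm, simultaneously if possible so mCherry corrects for movement.
- Use the lowest 488 power that shows the cell during odor, when AWC is dimmest, leaving headroom for the rise on removal.
- Focus using mCherry, then give one to two minutes of imaging light before recording so the blue light response settles.
- Include buffer-to-buffer switches to reveal light, flow and bleaching artifacts.

Book about three hours initially, and bring fluorescein to check the switching time.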